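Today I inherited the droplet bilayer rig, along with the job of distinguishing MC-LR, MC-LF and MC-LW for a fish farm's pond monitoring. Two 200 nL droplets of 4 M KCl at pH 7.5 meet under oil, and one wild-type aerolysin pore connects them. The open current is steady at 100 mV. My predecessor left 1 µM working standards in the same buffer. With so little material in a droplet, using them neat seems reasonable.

Capture depends on concentration, though, and a tiny droplet at 1 µM is still at 1 µM. This is the same pore in the same salt as in a conventional chamber, so I should expect efficient capture and residence times reaching hundreds of milliseconds. Neat standards risk two-step, persistent blocks with no single depth to identify.

I will make separate cis droplets containing 50 nM MC-LR, 50 nM MC-LF and 25 nM MC-LW, which means twentyfold, twentyfold and fortyfold dilutions. The whole set will run at 160 mV because MC-LF and MC-LW vacate too slowly at 100 mV.

These starting values rest on limited evidence, so I will also try half-strength droplets and check that the event shape holds. Whenever counts are low, I need to see where the current sits. If it stays blocked or steps, I dilute and verify the voltage. If it is mostly open with clean dips, I wait.

Then I will gather over 500 events per congener across at least three pores and compare Gaussian peaks of 100 × (I₀ − I)/I₀, with I₀ the open current and I the blocked current.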